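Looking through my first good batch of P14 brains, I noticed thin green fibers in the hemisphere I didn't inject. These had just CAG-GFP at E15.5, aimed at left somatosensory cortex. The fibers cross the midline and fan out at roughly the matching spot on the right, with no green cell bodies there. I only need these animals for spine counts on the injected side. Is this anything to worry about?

No, those are callosal axons from the neurons you labeled, and they're a sign of a good electroporation. At E15.5 you mainly target future layer 2/3 pyramidal cells, many of which project through the corpus callosum to the matching region of the opposite cortex. GFP fills the whole axon, and by P14 the terminal branches are easy to see. The absence of green cell bodies on the right fits with only the left side having been electroporated.

You can use these brains for spine counts as planned. I'd go about it this way:

1. Choose well-filled layer 2/3 neurons in somatosensory cortex. The edge of the patch is often easiest, because fewer green axons cross the dendrites and their boutons can be mistaken for spines.
2. Sample the same compartment each time, such as secondary basal dendrites at a similar distance from the soma, since density varies across the arbor.
3. Image two or three segments of 20 to 30 µm per cell with a high-NA 60x or 63x objective and z-steps of about 0.2 to 0.3 µm. If thin spines are faint, use anti-GFP staining for the whole batch.
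4. Count blind and average by animal, keeping ages closely matched because spine density is rising quickly around P14.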